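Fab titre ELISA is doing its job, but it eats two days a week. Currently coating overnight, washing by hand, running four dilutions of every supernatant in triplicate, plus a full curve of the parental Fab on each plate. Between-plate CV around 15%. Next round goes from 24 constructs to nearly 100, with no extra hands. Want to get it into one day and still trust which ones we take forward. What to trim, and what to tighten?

Trim replicates and dilutions, then retest the shortlist.

1. Run two dilutions, tenfold apart, in single wells. That fits 100 constructs on three plates.
2. Batch coat and block ahead, storing plates sealed at 4°C once you have checked them against fresh ones.
3. Keep a duplicate parental curve on each plate, and add aliquoted high and low controls, accepting within 20%.
4. Dilute in a 96-well block, transfer by multichannel, and keep every wash and the development time consistent.
5. Retest the top 15 to 20, borderline cases and discordant dilutions from independent cultures. At your CV, treat gaps under about 1.5-fold as ties.
6. Before scaling up, check finalists and surprising lows by stained-gel densitometry or against their own purified standards. Variants may be detected differently once captured, so the parental curve can misread them even when dilutions agree.

First, reanalyse an old run using only those two dilutions and one replicate. If the same winners emerge, switch.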